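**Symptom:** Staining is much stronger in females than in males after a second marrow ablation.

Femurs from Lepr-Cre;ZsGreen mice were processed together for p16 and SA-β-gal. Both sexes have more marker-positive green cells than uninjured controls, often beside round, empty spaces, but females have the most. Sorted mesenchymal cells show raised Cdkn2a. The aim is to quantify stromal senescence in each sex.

**Likely cause:** The spaces are adipocytes, which inherit ZsGreen from stroma and can carry most of both markers after repeated injury. Females can accumulate more of them. Sorted-cell qPCR largely misses them.

**Remedy:** Add perilipin and LepR staining, and trace each positive nucleus to its owner through a z-stack. Score green adipocytes separately from green perilipin-negative, LepR-positive stroma. Compare each type's density and percentage positive, animal by animal, with same-sex controls. Withhold any claim of increased stromal senescence unless the percentage rises within stroma itself.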